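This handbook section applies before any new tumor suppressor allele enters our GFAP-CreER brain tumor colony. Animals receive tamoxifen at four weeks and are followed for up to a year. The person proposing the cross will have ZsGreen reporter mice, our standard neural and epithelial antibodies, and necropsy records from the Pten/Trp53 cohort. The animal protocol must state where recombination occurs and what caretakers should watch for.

1. Induce reporters on the cohort's schedule and keep uninduced controls, because recombination depends on the regimen and can occur without tamoxifen.
2. Survey all organs, including mediastinum and head, extremity and perianal skin, regardless of old necropsies. Sparse recombination in skin endothelium can leave Pten/Trp53 mice free of vascular lesions yet cause angiosarcoma in almost all mice also losing Ptpn12.
3. Include CD31 in every panel, because our standard antibodies cannot identify endothelium. Add PROX1 to distinguish lymphatics.
4. Locate vessels first and then inspect them for ZsGreen. This step matters most, since rare positives are otherwise dismissed as endfeet or Schwann cells. Resolve them with confocal stacks and nuclear ERG.
5. Record the labeled endothelial fraction by site. Zero in N gives a 95% ceiling of about 3/N, so excluding 0.1% requires 3,000 cells. Sample multiple sections and animals, because labeling clusters.
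6. If vessels are labeled, stain for Cre with CD31 to test ongoing expression. Schedule checks for dark skin lesions, which may force euthanasia before gliomas arise.
7. Repeat for each line, background and induction age, because the evidence comes from one mainly FVB line.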